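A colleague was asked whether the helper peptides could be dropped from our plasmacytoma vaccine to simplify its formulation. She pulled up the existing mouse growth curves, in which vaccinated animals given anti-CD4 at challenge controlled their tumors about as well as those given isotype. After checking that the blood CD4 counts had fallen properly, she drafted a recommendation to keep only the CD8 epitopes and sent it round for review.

This recommendation could discard peptides that the vaccine needs. Even a plasma cell tumor may display CD4, letting the antibody suppress it while eliminating protective helpers. Those effects can cancel, whatever the blood counts show.

She should first test the challenge cells, cultured and freshly recovered from untreated mice, for binding of the injected clone. If they bind it, she should compare protection after transferring negatively selected immune T cells with and without CD4 cells, injecting no antibody. Keep the peptides meanwhile, especially since depletion at challenge leaves their role in priming untested.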